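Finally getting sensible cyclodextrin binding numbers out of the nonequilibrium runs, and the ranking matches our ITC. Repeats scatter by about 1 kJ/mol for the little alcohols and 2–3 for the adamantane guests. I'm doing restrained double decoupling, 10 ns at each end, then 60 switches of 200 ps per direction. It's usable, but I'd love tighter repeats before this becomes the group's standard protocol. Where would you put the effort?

I'd put it into end-state sampling of the adamantane complexes. Bulky guests rarely flip inside the cavity in 10 ns, and host distortions can persist, so each repeat may be switching from a different subset of configurations.

First compare the scatter between repeats with the bootstrapped BAR error, separately for each leg. If the scatter is clearly larger, sampling is the likely limit. Replace each 10 ns run with five independent 4 ns runs, including at the decoupled end, where the host must relax and rehydrate. Treat the two guest orientations as separate restrained calculations and combine them as ΔG = −RT ln[exp(−ΔG1/RT) + exp(−ΔG2/RT)].

If the BAR error matches the scatter and the work distributions barely overlap, the switches are too fast for water to leave and refill the cavity. Try 30 switches of 800 ps each way, doubling the switching cost, with most of the time spent on the Lennard-Jones stage. If overlap stays poor, use lambda windows with replica exchange for those guests.

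Also plot work against the starting restraint coordinates. Outliers at extreme values suggest refitting the restraints to the unrestrained bound distribution and updating the standard-state correction.

The alcohols are fine as they are. Test changes on your worst adamantane with five repeats, then standardize on three independent repeats, aiming for about 1 kJ/mol scatter.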